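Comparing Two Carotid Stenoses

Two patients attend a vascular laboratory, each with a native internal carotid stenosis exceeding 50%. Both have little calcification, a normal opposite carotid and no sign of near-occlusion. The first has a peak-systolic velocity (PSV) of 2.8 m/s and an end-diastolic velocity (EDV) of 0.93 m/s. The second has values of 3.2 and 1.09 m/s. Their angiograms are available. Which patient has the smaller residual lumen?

The velocities cannot settle this until the lesions' lengths are known. Although resistance arguments predict slowing, a longer stenosis tends to show a higher velocity for its area, beginning at roughly 7 mm.

Measure total length L in millimetres, in diastole, in the projection that shows it longest. Then calculate the minimal area in mm² twice:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

Suppose the lengths are 10 and 24 mm. Both equations give about 4 mm² for the first patient and 6 mm² for the second. The slower jet probably belongs to the tighter artery.

Each equation needs a velocity clearly above its subtracted constant. Marked disagreement calls for remeasurement, and an area larger than the normal distal lumen must be rejected. These rough estimates should never determine treatment alone.

The length effect has not appeared consistently across centres. Before adopting the equations, verify against intravascular ultrasound or densitometric areas that they outperform velocity alone and that their errors are unrelated to length.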